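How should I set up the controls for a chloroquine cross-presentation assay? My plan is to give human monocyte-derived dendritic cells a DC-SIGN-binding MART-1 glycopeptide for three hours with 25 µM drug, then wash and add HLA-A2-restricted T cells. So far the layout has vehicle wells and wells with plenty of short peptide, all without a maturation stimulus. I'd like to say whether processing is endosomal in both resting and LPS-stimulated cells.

Your only check on the presenting molecule is abundant short peptide, and that response can stay normal while chloroquine lowers surface MHC-I. The evidence is slim, but it concerns your cells, allele and exposure.

Add drug and vehicle wells for HLA-A2 and viability staining, treated exactly like the assay wells. When both measures and the peptide response are preserved, inhibition can reasonably be put down to processing. Lower HLA-A2 may or may not matter, and the first thing to try is a subsaturating peptide dose that mimics the glycopeptide response. If that holds up, lean toward processing and verify it another way. If it also drops, chloroquine alone cannot identify the route.

You also need actual LPS wells. Presentation of antigen aimed at DC-SIGN can become sensitive to proteasome and cathepsin S inhibitors when LPS comes with it. Include separate wells with 0.25 µM epoxomicin or 5 µM cathepsin S inhibitor, from 30 minutes before the pulse until washing. Duplicate everything with 100 ng/ml LPS added alongside antigen, and draw a separate conclusion for each state.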